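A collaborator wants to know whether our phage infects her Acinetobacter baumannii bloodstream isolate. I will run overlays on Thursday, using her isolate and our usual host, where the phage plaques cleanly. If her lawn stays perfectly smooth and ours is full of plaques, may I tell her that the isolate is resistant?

Hold that reply, because some phages multiply in liquid on A. baumannii isolates whose lawns they leave smooth. Grow her isolate in three LB tubes with 10^4 plaque-forming units/ml, subculturing 1:100 daily over three days. Carry along phage alone, her isolate alone, and phage with your host. Filter, then count plaques on your host.

If the controls behave, titres well beyond the roughly 1 unit/ml left by dilution show replication. Suppression would take a separate growth curve. If the phage disappears with her isolate but thrives with yours, tell her "no infection detected".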